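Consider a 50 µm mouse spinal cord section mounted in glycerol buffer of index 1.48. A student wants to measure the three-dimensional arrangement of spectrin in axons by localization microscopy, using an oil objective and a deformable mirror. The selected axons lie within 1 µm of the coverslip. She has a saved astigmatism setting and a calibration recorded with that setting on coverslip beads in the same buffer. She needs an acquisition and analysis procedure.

The saved setting and its calibration are appropriate here. A fixed setting becomes inadequate when light from a molecule crosses tens of micrometres of tissue whose index differs from that of the immersion oil. Higher-order spherical aberration then remains after correction and weakens spot ellipticity, so astigmatism must be increased with depth. That aberration scales with the distance between coverslip and molecule. These axons are within 1 µm of the glass, and the thickness of tissue beyond them adds nothing to that path.

The student should proceed in the usual way.

1. Load the mirror's system correction, and confirm that a bead on the coverslip gives a compact, symmetric spot.
2. Add the saved astigmatism. Step through focus on the bead, fit the widths wx and wy, and confirm that wx − wy against z follows the stored curve. Note the range over which the curve is monotonic.
3. Focus on an axon and bring the dye into sparse blinking. Check that spots above and below focus elongate in perpendicular directions.
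4. Record the blinking sequence with the same astigmatism throughout. If the axon exceeds the calibrated range, add an overlapping plane.
5. Fit each spot with an elliptical Gaussian to obtain its lateral position and two widths. Reject dim spots, overlapping spots and poor fits.
6. Read z from the stored curve, discarding values outside its usable range.
7. Correct drift using fiducial beads or image cross-correlation, apply the usual focal shift scaling, and merge any overlapping planes.
8. Confirm that a known stage step, scaled for focal shift, produces a matching z shift, and that shared structures coincide between planes.

The axial precision is approximately the uncertainty in wx − wy divided by the slope of the calibration curve. At this position the bead curve supplies that slope, and the student can go on to measure the spectrin arrangement.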